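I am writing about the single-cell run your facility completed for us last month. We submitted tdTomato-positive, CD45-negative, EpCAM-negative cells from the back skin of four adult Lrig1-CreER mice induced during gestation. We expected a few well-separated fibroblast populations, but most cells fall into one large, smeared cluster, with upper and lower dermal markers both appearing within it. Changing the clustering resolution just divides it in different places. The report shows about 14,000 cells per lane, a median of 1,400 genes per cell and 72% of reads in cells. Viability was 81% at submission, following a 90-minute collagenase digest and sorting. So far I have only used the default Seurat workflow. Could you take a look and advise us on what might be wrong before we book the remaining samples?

My best guess from these figures is that ambient RNA and doublets are blurring populations that already overlap. Adult upper and lower dermal fibroblasts are less distinct than neonatal ones, so some continuum is expected. However, 72% of reads in cells suggests appreciable background, and recovering 14,000 cells on a standard 10x lane gives roughly 11% doublets, or about half that with GEM-X. Digestion stress is the next suspect.

Some lower dermal signal may also be real, because efficient embryonic Lrig1-CreER induction labels reticular fibroblasts too. Check how deep tdTomato extends in sections from identically induced mice, and don't discard cells just for expressing lower markers such as Ly6a (Sca1).

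Please hold the booking while you reanalyse. Run SoupX or CellBender using the raw matrices, then scDblFinder on each lane. Remove poor cells and non-fibroblasts, and recluster. Colour the plot by mouse, UMI count, mitochondrial fraction and stress genes such as Fos, Jun and Hspa1a.

Widespread keratin transcripts before correction indicate ambient RNA, mixed markers in high-count cells suggest doublets, and a Fos gradient implicates digestion. If the smear follows UMI count and sequencing saturation is low, deeper sequencing may help. A gradient that survives cleanup in every mouse is probably real, and is best scored continuously and checked by RNAscope.

For the next run, pilot one lane targeting 6,000 to 8,000 cells. Try a 45 to 60 minute digest, checking that lower dermal cells are still released. Sort live singlets into cold buffer with BSA, wash once and load promptly, aiming for over 90% viability.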